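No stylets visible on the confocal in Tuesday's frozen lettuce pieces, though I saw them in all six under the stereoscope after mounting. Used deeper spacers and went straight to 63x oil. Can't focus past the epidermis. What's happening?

You have most likely run out of working distance. A 63x oil objective typically reaches only about 0.1 to 0.2 mm beyond the coverslip, and deeper spacers can use nearly all of that on mountant before you reach the leaf. Since you saw stylets in all six after mounting, they are almost certainly still there. Don't force the focus, as you could crack the coverslip or damage the lens.

To check, clean off the oil and look at one slide with a 10x or 20x dry objective, using transmitted light. Find the stylets, save their coordinates, and compare their depth below the coverslip with your 63x's working distance, remembering that a dry lens understates depth in mountant by about a third.

If they are too deep, remount with your previous spacers, stylet entry side up and just touching a single No. 1.5 coverslip. Try one piece first, since stylets pull out easily. If an aphid's body is holding the coverslip up, or remounting looks risky, use a longer working distance water or glycerol objective. A zoomed 20x stack may also be enough.

If you can physically focus deeper but the image just goes dark or blurry, the problem is scattering or refractive index mismatch. Clear the tissue longer, match the immersion medium to the mountant, and increase laser power gradually with depth.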